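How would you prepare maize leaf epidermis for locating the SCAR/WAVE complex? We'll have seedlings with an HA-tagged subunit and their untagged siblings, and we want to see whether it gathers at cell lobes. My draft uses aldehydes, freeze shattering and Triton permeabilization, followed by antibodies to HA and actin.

Complexes can wash out during staining. Arabidopsis ARP2/3 does so unless pre-fixed with the crosslinker MBS, although it withstands 1% Triton in microsomes. That need isn't established for your complex, so process both genotypes with and without MBS.

Use 400 µM for 20 minutes, then 200 µM during an hour of aldehyde fixation, before washing, shattering and applying 0.1% Triton. Compare actin-stained cells at matched settings. Equally good labeling means aldehydes suffice. If specific signal improves, or you cannot run the comparison, make MBS part of your protocol.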